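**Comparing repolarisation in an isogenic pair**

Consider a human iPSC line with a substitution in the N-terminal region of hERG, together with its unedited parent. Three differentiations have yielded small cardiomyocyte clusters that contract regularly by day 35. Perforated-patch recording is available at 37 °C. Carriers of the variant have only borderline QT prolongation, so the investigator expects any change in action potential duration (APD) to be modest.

The design needs two primary endpoints, spontaneous and paced APD90, with correction for two tests. Pacing alone removes rate variation but may also remove the effect. Faster hERG deactivation permits extra depolarisation late in diastole, which probably reshapes the next action potential unless a stimulus intervenes first.

Begin with one to two minutes of free beating, using no holding current. Then pace at 1 Hz until APD settles, and more slowly if the clusters permit. Treat faster rates as supplementary and state the proportion captured, because long-APD clusters are preferentially lost.

For each condition, average at least ten consecutive stable beats. Include APD20, cycle length, maximum upstroke velocity and the voltage immediately preceding the upstroke or stimulus. Maximum diastolic potential cannot substitute for this take-off value.

Prolongation confined to spontaneous beats is unlikely to reflect rate if that line beats equally fast or faster. Otherwise, compare overlapping cycle lengths. A slower upstroke, longer APD20 and a depolarised take-off that normalises with pacing suggest a diastolic origin. Because supporting evidence is narrow, corroborate this by measuring hERG deactivation.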